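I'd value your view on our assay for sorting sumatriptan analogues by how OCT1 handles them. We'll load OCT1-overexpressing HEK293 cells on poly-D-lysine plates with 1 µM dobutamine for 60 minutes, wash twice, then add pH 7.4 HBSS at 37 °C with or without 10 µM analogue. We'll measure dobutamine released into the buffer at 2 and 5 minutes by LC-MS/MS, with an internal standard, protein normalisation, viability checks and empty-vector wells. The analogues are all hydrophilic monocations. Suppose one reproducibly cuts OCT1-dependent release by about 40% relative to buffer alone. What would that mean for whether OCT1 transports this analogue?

The attraction of this design is that an incoming substrate can return OCT1 to its inward-facing state and speed dobutamine's exit, whereas a blocker stalls it. But OCT1 also reorients when empty, which is how release into plain buffer happens. Your comparison is therefore between the return of the analogue-loaded carrier and that of the empty one. A real substrate that crosses more slowly than the empty carrier will reduce release, as will a compound that binds and never crosses.

Dobutamine itself deserves a look, because it is a catechol that can oxidise in warm buffer and be methylated by the COMT in HEK293 cells. An hour of loading could leave less parent compound than you expect. However, both arms share that history, and sumatriptan-like compounds have no obvious reason to accelerate its loss substantially within five minutes. Dobutamine also has some passive permeability and can collect in acidic compartments, but the empty-vector wells address leakage, and hydrophilic cations are unlikely to disturb those stores so quickly. Recapture of released dobutamine doesn't explain the result either, since blocking it would raise the amount in the buffer.

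What does matter is that these cells are small compartments with a negative interior and abundant transporter. A hydrophilic monocation carried by OCT1 can accumulate well above the external 10 µM within minutes, with little passive escape, and then compete with dobutamine from inside. Efficient transport could thus produce the very decrease you might attribute to blockade. A stronger effect at five minutes than at two would hint at this without establishing it.

I would read the 40% reduction as good evidence that the analogue interacts with OCT1, and I am confident that it leaves transport undecided. Don't classify it as a non-substrate. Measure the analogue itself by LC-MS/MS after a short uptake in OCT1 and empty-vector cells, using cold washes and an OCT1 inhibitor arm. Inhibitor-sensitive accumulation above the vector control would identify it as a substrate.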